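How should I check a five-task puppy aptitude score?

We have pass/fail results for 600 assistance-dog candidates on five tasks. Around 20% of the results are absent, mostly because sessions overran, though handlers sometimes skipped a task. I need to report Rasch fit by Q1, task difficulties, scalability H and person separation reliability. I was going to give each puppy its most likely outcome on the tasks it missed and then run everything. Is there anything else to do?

Change the filling step, which matters most. Always choosing the likelier outcome makes the added results a rigid function of the recorded ones. Q1 compares observed with expected passes within score groups and sees that rigidity as misfit, even after you refit. At your level of missingness, you could reject a true model half the time or more, even if every gap were accidental.

1. Fit all recorded outcomes by marginal maximum likelihood, leaving the gaps alone. Calculate H from pairwise tables, using the puppies that attempted both tasks in each pair. With random gaps, expect nearly unbiased parameters, somewhat lower reliability and only a modest excess of Q1 rejections.

2. If you need a filled table, estimate ability θ and difficulty δ, and draw a pass with probability p = 1/(1 + exp(δ − θ)). Fill only puppies with three or more recorded tasks, retaining the others' real results. Publish the difficulties from step 1, because even random filling can distort their spread.

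3. Repeat Q1 on puppies that did all five tasks. Use this only to check fit. If handlers skipped tasks for struggling puppies, this subset overstates mean ability, and your records cannot exclude that.

4. Before dropping any task, simulate many datasets from your fitted model. Delete results at your actual rates, both at random and preferentially among weaker puppies, and repeat the entire analysis. Compare rejection rate, H, reliability, latent variance and difficulty spread with their values before deletion.

Avoid substituting each puppy's rounded average, which can pass Q1 while inflating variance, H and reliability. Random draws from logistic regressions on the other tasks can also leave too many rejections.

This guidance rests on narrow evidence that does not cover multiple imputation, longer batteries, graded scores or other fit tests, so rely on step 4 for magnitudes. If ability-related gaps are well above 10%, none of these approaches can be trusted on every index.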